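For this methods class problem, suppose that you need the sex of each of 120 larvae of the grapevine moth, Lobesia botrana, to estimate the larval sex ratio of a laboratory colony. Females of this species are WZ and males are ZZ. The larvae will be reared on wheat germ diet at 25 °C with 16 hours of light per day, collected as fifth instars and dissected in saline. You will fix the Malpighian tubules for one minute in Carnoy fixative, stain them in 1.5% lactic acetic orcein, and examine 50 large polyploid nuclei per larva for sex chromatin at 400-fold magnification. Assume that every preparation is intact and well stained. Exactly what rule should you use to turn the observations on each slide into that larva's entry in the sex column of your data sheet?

The usual rule scores a larva as female if its polyploid nuclei contain a sex chromatin body and male if they do not. That body represents accumulated heterochromatic W chromosomes, so the rule requires both that the W forms a visible body and that nothing in males resembles it.

Poor staining and damaged tissue are excluded by assumption. Fifth-instar tubules are highly polyploid, and examining 50 nuclei makes an occasional hidden body or stray speck unimportant.

The WZ constitution, however, establishes only that females have a W, not how it looks in interphase. In Lepidoptera, W chromatin can be dispersed or fragmented, and other heterochromatin can form bodies in males. Nothing stated shows that the marker tracks sex in this tissue and colony. If it does not, all 50 nuclei could agree and still give the wrong sex. Even a ratio near 1:1 would not validate the calls, since errors could cancel.

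An independent character is available at almost no cost, because each larva is already being opened. By the fifth instar, male tortricids have paired, compact testes lying dorsally around the fifth abdominal segment, distinguishable from the smaller, paler ovaries.

The rule should therefore be that no slide determines the entry alone. Enter male when testes are identified during dissection, female when ovaries are identified, and undetermined when neither is. In a separate column, record blind how many of the 50 nuclei contain a distinct body, and let the gonads decide any disagreement. Report the ratio among sexed larvae together with the number undetermined, since ovaries are easier to miss.

Sex chromatin will probably agree with the gonads in most larvae, but its error rate here is unknown, whereas entries based on identified gonads warrant high confidence.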